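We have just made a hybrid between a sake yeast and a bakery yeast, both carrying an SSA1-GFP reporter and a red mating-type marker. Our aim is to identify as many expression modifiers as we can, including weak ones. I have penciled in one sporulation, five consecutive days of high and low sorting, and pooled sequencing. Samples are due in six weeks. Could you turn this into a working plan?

Reorganize the schedule around three sporulations. After just one, weak modifiers often remain attached to neighbors that counteract them, and five sorts would mainly enrich the segments whose effects already show. More recombination should both uncover loci and locate them better.

1. Sporulate the hybrid, then complete two cycles of spore isolation, random mass mating, and sporulation. Avoid bottlenecks and any GFP selection.
2. Use the red marker to obtain over a million haploids of one mating type.
3. Take roughly 100,000 cells from each 5% extreme of size-adjusted GFP.
4. Re-sort each pool in its own direction twice, after about 20 hours of regrowth each time. Cut this step first if you fall behind.
5. Sequence the pools and samples taken before and after a GFP-blind sort.
6. Smooth signed allele-by-pool G statistics with a 40 kb tricube kernel. Call peaks and troughs at a cutoff where controls yield about a tenth as many calls.

This has not helped consistently across labs. Freeze some first-round spores and map them too, to see whether your cross benefits.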